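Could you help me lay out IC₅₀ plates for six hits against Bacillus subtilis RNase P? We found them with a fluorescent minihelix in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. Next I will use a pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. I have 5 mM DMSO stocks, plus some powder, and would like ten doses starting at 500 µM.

Settle the solvent first, because your top dose brings in 100 × 500 / 5,000 = 10% DMSO. Expect that to suppress cleavage substantially. Tolerance can reach 30% under your screening conditions but fall to around 2% with the mimic and fewer ions. That figure comes from limited evidence, so find your own.

1. Run the mimic reaction with 0, 0.5, 1, 2, 5 and 10% DMSO. Accept levels whose initial rate matches the solvent-free rate. If 10% passes, use your existing stocks.
2. If the ceiling is 2%, you need 25 mM stocks. Alternatively, dissolve your powder at 5 mM in PEG 200, giving 10% in the top well. Verify solubility and titrate PEG in the same way.
3. Lay out ten twofold dilutions at constant solvent, and read them during the linear phase. Include solvent-free wells, since vehicle wells alone cannot reveal solvent inhibition.
4. Confirm inhibition on a denaturing gel, then test direct binding, substrate displacement and binding to the substrate RNA.

Be prepared for potencies to move severalfold or more in either direction from the screen.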